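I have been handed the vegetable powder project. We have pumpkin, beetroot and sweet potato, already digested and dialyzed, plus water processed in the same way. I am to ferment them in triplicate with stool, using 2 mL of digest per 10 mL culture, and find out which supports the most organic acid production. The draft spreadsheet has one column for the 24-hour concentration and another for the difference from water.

That difference only reflects production if the cultures start at about the same concentration, and I do not know that they will. Acids from the vegetables, or released during digestion, may survive dialysis. The water control would miss them, so even a falling acid could look like a product. The evidence for this is thin and gives me no correction factor, which means I have to measure it here.

First, I will assay each uninoculated digest and freeze a spare aliquot. With my volumes, the expected starting concentration is 0.2 times the digest concentration, plus the contributions from medium and stool.

Second, and most important, I will sample all twelve cultures as soon as each is inoculated, centrifuge promptly and freeze the supernatants. Pumpkin cannot stand in for sweet potato. Good triplicates will not protect me either, since all three could inherit the same acid load.

Third, I will compare those readings with my predictions and with the water control, one acid at a time. If prediction and measurement disagree, I will check dilutions and handling delays.

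Fourth, I will sample at 5, 10, 16 and 24 hours, so that I can see whether formate or succinate rises and then drops.

Fifth, I will rebuild the spreadsheet. Every vessel gets ΔC = C(t) − C(0), and each vegetable's effect is its ΔC minus the control's ΔC. I will report starting levels and uncertainty across replicates, noting that these changes show the balance of formation and consumption.

If I lose the initial samples, I can estimate them from the spare digest or, less reliably, a repeat preparation. Failing both, I will give endpoints without a production ranking and say that carryover is unresolved. If the measured starting gaps prove negligible beside the effects we care about, the original subtraction will do.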